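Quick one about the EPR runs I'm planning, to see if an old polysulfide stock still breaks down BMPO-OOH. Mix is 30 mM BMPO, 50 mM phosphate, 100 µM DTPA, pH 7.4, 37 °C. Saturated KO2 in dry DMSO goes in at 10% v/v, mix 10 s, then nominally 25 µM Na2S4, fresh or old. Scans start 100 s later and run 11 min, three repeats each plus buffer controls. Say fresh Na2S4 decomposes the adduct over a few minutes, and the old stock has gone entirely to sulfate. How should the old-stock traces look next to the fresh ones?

Let's follow the tube from the moment the KO2 goes in. At pH 7.4, superoxide is either trapped or lost to dismutation within seconds, so by the time we add the sulfur stock, we have an essentially finished pool of BMPO-OOH. We are then watching its decay. Fresh Na2S4 speeds that up, while fully oxidized stock gives us at most about 100 µM sulfate, which won't reduce a hydroperoxide or a nitroxide. Even if the stock acidified as it aged, 50 mM phosphate easily absorbs that amount of acid.

Could spontaneous decay hide the difference? BMPO-OOH has a half-life of roughly 20 minutes at room temperature, and we should expect it to be shorter at 37 °C. To blur the comparison, it would have to fall to a few minutes, rivaling the polysulfide reaction. More likely, we will see a noticeable decline with plenty of signal left, and the buffer controls will measure that decline directly.

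What about the 100 seconds we miss? If fresh polysulfide finished its work in seconds, we would lose its kinetics. With a reaction lasting a few minutes, we lose only the early part, so the fresh trace may already start lower. We should therefore compare actual amplitudes as well as curves normalized to the first scan.

So the old-stock traces should overlie the buffer controls, showing a strong BMPO-OOH spectrum that fades gradually over the 11 minutes, perhaps with a little BMPO-OH accumulating. The fresh traces should lose BMPO-OOH much faster, mostly within the first few minutes, and any remaining signal will probably be richer in BMPO-OH. Because those two spectra overlap, we should fit the components when quantifying the loss. Old stock that matches buffer, alongside clearly faster decay with fresh stock, is what we expect from complete conversion to sulfate.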